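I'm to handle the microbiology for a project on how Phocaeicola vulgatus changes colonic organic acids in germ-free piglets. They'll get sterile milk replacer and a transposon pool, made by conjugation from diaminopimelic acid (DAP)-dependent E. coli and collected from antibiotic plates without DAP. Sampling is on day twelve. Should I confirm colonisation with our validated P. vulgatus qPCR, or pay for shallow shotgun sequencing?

One method finds only what I ask about, and the other surveys what is there. That matters when making the inoculum involves another live organism. If its removal is incomplete, a tiny remnant can flourish in an unoccupied host while the expected species still gives a reassuring signal.

My remnant would be the donor. It carries the transposon and probably resists the drug, so only its need for DAP holds it back. Cross-feeding or loss of that requirement might let it through. It can turn up in germ-free mice after this selection, which is reason enough to check piglets. Any lactate or acetate it added would go down as the work of P. vulgatus, and neither our qPCR nor clean control animals would contradict me.

I'll take the sequencing, since I need to exclude surviving donor before attributing any acids. The run will include germ-free samples, extraction blanks and a donor-spiked sample.

Before dosing, I'll also plate the outgrown pool aerobically with and without DAP. No colonies from 10⁸ cells would put culturable donor below about three in 10⁸, with 95% confidence. That still leaves room for some in a large dose, so the piglets get tested regardless. If culture and donor markers confirm it in them, I'll report a mixed exposure with both loads.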